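On a wet earthen tile surrounded by water, dormant darkling beetles take flight, although tossing them into the air may draw no response. They probably need a motive, and escaping the wet provides one. Tossing alone would get them wrongly classed as flightless.

More generally, a test reveals little about a capacity unless it calls on that capacity. This holds for finding a limit as well as an ability.

**Worked case**

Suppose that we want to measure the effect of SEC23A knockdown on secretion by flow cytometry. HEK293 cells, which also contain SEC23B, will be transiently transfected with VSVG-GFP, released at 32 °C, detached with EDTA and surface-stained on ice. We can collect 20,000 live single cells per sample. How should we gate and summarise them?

A gate around the main population would be our version of tossing, because modest expressers ask little of the export machinery. The bright tail, crowded with cargo, is our wet tile. Discarding it or averaging it away could make the knockdown seem harmless.

In imaged HeLa cells, SEC23A loss reduces transport by roughly 10% at low-to-medium expression and 30% at high expression, probably because SEC23B manages the smaller loads. For HEK293 cells this is a suspicion to test. Keep the bright events on scale and titrate the antibody. Draw three GFP gates, initially placing the top fifth of GFP-positive controls in the highest, and copy them to every sample. Report median background-corrected surface-to-total signal for each gate separately. A load-dependent defect should be largest in the highest gate.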